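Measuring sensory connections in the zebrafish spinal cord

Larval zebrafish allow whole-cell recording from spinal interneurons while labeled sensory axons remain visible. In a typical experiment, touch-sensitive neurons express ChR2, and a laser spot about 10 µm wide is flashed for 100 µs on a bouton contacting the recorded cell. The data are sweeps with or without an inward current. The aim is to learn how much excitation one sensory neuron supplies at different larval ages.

Begin by finding each bouton's response plateau. Increase pulse energy (power × duration) from below threshold, recording 80–100 sweeps at each level and inspecting at least 10 ms after the flash. Graph failures, success amplitude, latency and latency SD separately. Take the unitary amplitude at the lowest energy where failures and amplitude have stopped changing and onset is consistent. Repeat this for every bouton, since depth and expression may change with age.

Dimming the light until half the sweeps fail is tempting, but a directly illuminated terminal need not release in an all-or-none way. Barely effective flashes can produce delayed, scattered events the size of miniatures, understating strength two- to threefold even with failures removed.

Let spot size select the axon. Displace the beam in 2 µm steps at working energy and require the response to disappear within about one diameter. Distrust any second rise beyond the plateau, and confirm block by TTX.

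Support for this effect is narrow and inconsistent, and it may not extend to fish. Test it by comparing threshold and plateau successes with miniatures in your preparation.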